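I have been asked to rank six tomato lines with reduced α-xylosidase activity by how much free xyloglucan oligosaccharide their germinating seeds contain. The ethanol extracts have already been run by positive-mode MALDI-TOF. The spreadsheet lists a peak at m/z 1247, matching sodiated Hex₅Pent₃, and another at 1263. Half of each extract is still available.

Ordinarily I would count 1263 as the potassium adduct, but that could conceal oxidized sugar, whose sodium adduct is only 0.021 Da heavier. The evidence for substantial oxidation comes from mutant Arabidopsis seeds, so I must test tomato directly. I will run high-resolution negative-mode LC-MS/MS, which avoids the metal ambiguity, and look for both 1223.394 and 1239.389. If that 15.995 Da gap appears and the heavier ion sheds 136 Da instead of 120, the reducing end is oxidized. I will then rank the lines for each form separately.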